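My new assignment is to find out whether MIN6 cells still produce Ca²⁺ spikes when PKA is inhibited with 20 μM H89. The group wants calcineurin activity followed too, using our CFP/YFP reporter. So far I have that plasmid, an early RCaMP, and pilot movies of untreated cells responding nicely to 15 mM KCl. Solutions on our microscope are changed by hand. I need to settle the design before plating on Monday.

The decision that matters most is which indicator gets to say that a spike is absent. RCaMP can go flat in H89 while spikes continue, probably because its Kd is near 1 μM. Using occupancy = Cⁿ/(Kdⁿ + Cⁿ) with n = 2, an illustrative Ca²⁺ rise from 50 to 150 nM moves it through only 2% of its range. YC-Nano50, with a Kd around 50 nM, would move through 40%. An ionomycin check wouldn't expose that blind spot, so I'll plan for both sensors now.

1. I'll transfect one set of dishes with RCaMP and the calcineurin reporter.
2. Sister dishes will get RCaMP and YC-Nano50. The reporter stays out because its CFP and YFP would be inseparable from YC-Nano50's.
3. Both sets will receive identical KCl pulses with and without H89, plus buffer-only exchanges. I want imposed pulses because kinase inhibitors can upset spontaneous oscillations. H89 goes in before the first pulse and gets replaced at every washout.
4. I'll subtract background, normalize YC-Nano50's yellow/cyan ratio and RCaMP's intensity to baseline, and verify that both track every drug-free pulse.
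5. In both conditions, I'll score spikes from YC-Nano50, accepting only reversible, pulse-locked rises above the buffer-only responses.

If YC-Nano50 alone responds, I'll report persisting spikes that RCaMP misses, measured in parallel cells. If neither responds, I'll check that YC-Nano50 can still rise above its resting ratio before reporting no detectable spikes. Calcineurin steps beside a flat trace would keep me doubting my sensitivity.

Matching YC-Nano50 peaks won't prove matching amplitudes, because it saturates and buffers Ca²⁺. RCaMP stays in to distinguish larger rises. Support for this approach is thin and uncalibrated, so my own paired traces are the check. They won't tell me how much spikes shrink, whether H89 interferes directly with RCaMP, or whether PKA is the relevant target.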